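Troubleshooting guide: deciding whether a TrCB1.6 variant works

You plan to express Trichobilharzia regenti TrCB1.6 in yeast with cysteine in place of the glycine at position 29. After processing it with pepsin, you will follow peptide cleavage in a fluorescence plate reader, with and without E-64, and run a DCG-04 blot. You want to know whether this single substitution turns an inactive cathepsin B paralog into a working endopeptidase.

Score the variant against its identically processed inactive parent, and treat inhibition as a separate measurement. Restored TrCB1.6 is active but unstable, keeps about a third of its activity in 100 µM E-64, and shows no DCG-04 labeling. Requiring full inhibition or a labeled band would make you reject a real rescue.

1. Process variant and parent side by side with immobilized pepsin, 1 U per 3.3 µg protein, at pH 4 and room temperature. Include a pepsin-only mock, and stop with 10 µM pepstatin A.
2. Choose the processing time from a time course with early samples, because the variant peaks within five minutes. Check whether activity fades on standing. If it does, the first thing to try is assaying immediately.
3. Assay 70 nM enzyme with 25 µM Z-Phe-Arg-AMC and 2 mM DTT for 30 minutes, scanning around the optimum of pH 6. Avoid Z-Arg-Arg-AMC, which this variant does not cleave.
4. Preincubate 30 nM enzyme for 15 minutes with 0.01 to 100 µM E-64. Hold the vehicle control just as long, or decay will look like inhibition.
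5. Check the surviving activity for contaminants. With E-64 still present, preincubate variant and parent with iodoacetamide in excess over DTT and, in separate wells, with a mix of serine, metallo and aspartic protease inhibitors. Confirm that the mix spares an active cathepsin B. A further drop with iodoacetamide alone supports a resistant cysteine enzyme. Purify a fresh batch if the mix inhibits, neither treatment inhibits or the parent is active.
6. Record activity as restored when the variant cleaves substrate while parent and mock remain at background, and report its inhibition curve alongside that finding.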